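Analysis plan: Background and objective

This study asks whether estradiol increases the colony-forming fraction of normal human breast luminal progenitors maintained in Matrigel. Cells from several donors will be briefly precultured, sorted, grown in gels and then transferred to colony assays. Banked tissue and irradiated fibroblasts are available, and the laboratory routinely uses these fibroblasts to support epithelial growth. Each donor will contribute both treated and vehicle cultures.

The primary comparison will use feeder-free gels containing 50,000 progenitors per well of a 96-well plate, a density that should sustain them. Routine coculture would understate the effect because fibroblasts themselves raise vehicle frequency.

After seven days of establishment, cultures will receive seven days of vehicle, 10 nM estradiol, 500 nM fulvestrant, or the combination, without phenol red or pituitary extract. All subsequent colony assays will include feeders.

The endpoint is each donor's estradiol-to-vehicle ratio of colonies per epithelial cell plated. Absolute expansion will be reported separately as (final frequency × cells recovered) / (input frequency × cells seeded). Any cocultures will be matched for epithelial density and analyzed separately.

Responsiveness will be assessed jointly from PGR, GREB1, H19 and ESR1 after 24 hours of treatment in steroid-deprived spare gels, with optional day-seven sampling. Although PGR induction is usual, unchanged PGR and TFF1 alone will not trigger exclusion.

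Because support is thin and laboratories disagree, a pilot will check survival, baseline stability and reversal by fulvestrant.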